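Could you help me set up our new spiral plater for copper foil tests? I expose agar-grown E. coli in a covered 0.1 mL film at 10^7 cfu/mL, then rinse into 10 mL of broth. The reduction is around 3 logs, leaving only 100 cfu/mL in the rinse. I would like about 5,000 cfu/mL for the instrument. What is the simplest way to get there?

Raise the inoculum fiftyfold, to 5 × 10^8 cfu/mL. Survivors should rise in proportion, since log reduction on wet copper metal is approximately flat over 10^5 to 10^9 cfu/mL. Sizing the inoculum by its copper-binding capacity can badly underpredict the kill.

Scrape additional plates for those cells and leave your timing alone. Both choices outweigh density, and growth in liquid would give you more tolerant cells.

This rests on little data, with conflicting reports from other groups. Before committing, compare reductions at your old, new and an intermediate density on the same day.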